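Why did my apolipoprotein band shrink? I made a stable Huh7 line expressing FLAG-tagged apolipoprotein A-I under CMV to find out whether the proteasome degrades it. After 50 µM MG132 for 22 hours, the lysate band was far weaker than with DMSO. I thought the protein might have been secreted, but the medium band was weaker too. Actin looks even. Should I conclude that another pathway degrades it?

Bands like these can arise when MG132 cuts production more than it slows destruction. A long, strong dose can deplete mRNA even under CMV, dropping protein severalfold inside and outside the cells. This effect is only narrowly documented and may involve toxicity, so test it yourself. Run RT-qPCR on both conditions with DNase, controls lacking reverse transcriptase and stable reference genes. If the transcript also fell, your blot neither establishes nor excludes proteasomal degradation. Measure turnover in a short chase, using a milder dose that preserves viability and message.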